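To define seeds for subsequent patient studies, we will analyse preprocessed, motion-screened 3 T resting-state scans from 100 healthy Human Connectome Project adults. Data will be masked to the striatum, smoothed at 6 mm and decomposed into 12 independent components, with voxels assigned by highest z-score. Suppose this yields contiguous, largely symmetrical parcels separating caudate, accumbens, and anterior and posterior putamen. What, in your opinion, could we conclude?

Spatial independent component analysis represents the data as a set of maps, each with an associated time course. Within a striatal mask, it picks out groups of voxels whose signals fluctuate together, and assigning each voxel to its highest z-score turns the overlapping maps into discrete parcels. The number of components sets the resolution. Asking for fewer tends to merge related territories, while asking for more tends to split them, sometimes into left and right halves.

A different number would therefore give somewhat different maps. That would matter if the aim were to establish that the striatum contains exactly 12 natural units, or if the parcels were arbitrary fragments of noise. Here the aim is to define usable seeds, and the result argues against arbitrary fragmentation. Smoothing at 6 mm encourages contiguity, so that feature alone is modest evidence. However, neither smoothing nor requesting 12 components tells the algorithm to produce matching territories in the two hemispheres. The separation of caudate, accumbens, and anterior and posterior putamen also fits the established associative, limbic and sensorimotor organisation of the striatum. One hundred motion-screened adults provide a reasonable basis for group maps at this scale.

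The choice of 12 will not favour a particular patient result either, because the seeds are fixed in an independent sample and then applied identically to patients and controls. Their borders are approximate, as expected for smoothed data from a structure whose inputs change gradually, but seeds do not require sharp biological boundaries.

We can conclude that resting-state signals divide the healthy striatum into anatomically sensible, largely bilateral functional subdivisions at the chosen resolution. They are suitable seeds for the planned patient studies, and the work can proceed with this 12-component parcellation.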